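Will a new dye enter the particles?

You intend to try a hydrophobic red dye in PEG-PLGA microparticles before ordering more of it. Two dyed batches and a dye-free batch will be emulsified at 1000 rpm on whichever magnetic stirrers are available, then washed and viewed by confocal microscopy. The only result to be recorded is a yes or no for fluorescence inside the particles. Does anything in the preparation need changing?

Possible concern: Mixing stirrers causes trouble when a conclusion depends on particle size. Two units at the same rpm can produce PEG-PLGA particles whose mean diameters differ by roughly a third, which is easily read as a formulation effect. How far this extends beyond a single pair of models is unknown. For a size comparison, you would stay on one unit or compare replicate reference batches on each before pooling.

Diagnosis: Your readout is simply whether dye is present inside. A particle that is a third larger or smaller will still show a fluorescent interior if it contains dye. You are comparing neither diameters nor amounts loaded, so such a shift could not change your answer.

Action: Wash away free dye, and focus through the middle of particles large enough to distinguish interior from surface. Image the dye-free batch at the same laser power and gain to establish the background. Score interior signal clearly above that background as a yes. Use whichever stirrers are free, and go ahead without extra reference batches.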